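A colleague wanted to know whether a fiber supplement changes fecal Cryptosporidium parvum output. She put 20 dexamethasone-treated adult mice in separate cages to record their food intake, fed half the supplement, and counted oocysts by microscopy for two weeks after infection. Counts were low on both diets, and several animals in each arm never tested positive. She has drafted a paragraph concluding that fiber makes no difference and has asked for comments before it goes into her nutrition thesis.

Oocyst counts in these mice depend partly on whether the animals have cagemates. Nearly all can be expected to shed when kept in fours, whereas little more than half may do so alone, and output can be lower by roughly an order of magnitude. The cages chosen for measuring intake may therefore have weakened the infection on both diets. With controls so close to the detection limit, even a useful supplement could look inert. The paragraph should call the result inconclusive.

For the repeat, I recommend four mice per cage from beginning to end, with intake recorded by cage. She can still obtain individual counts by marking the animals and standing each in a clean beaker for about ten minutes. Every mouse needs repeated sampling, because cagemates can differ enormously.

She should first pilot the control diet in that housing to estimate shedding and variance. The usual sample size must then be multiplied by 1 + 3ρ for cages of four, where ρ is the correlation among cagemates. She should try several values and add cages as needed. Diets should be randomized to whole cages, using one shipment or treating shipments as blocks, since lots differ in gut microbiota and sharing a cage may not even that out.

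For analysis, she should average each animal's counts, retain the nonshedders, take log(mean + 1), and compare cage means. Any statement about fiber must wait until the controls meet the planned frequency and intensity of shedding. Some positive and negative slides should be checked by quantitative PCR on the same samples, and the thesis should record housing, separations and deaths.

I cannot be certain that isolation caused her low counts. The evidence for the effect is limited and its mechanism is unknown. Adding singly housed controls to the pilot would let her check.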